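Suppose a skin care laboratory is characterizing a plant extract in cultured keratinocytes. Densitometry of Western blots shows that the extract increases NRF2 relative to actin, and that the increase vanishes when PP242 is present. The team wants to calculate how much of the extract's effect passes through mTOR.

Define induction as normalized NRF2 with extract minus that without. Approximate the induction lost under PP242 as M + P, its mTOR-mediated and off-target contributions. One measurement cannot separate them, and NRF2's short half-life does not make M positive.

Chemically distinct Torin1, matched for phospho-S6K and phospho-4E-BP1 suppression, shares M but probably not P. If it preserves induction, M is probably near zero.

HEK293T cells can behave this way, with rapamycin and starvation also sparing induction. Evidence is slight and laboratories differ, so compare all four treatments with vehicle in keratinocytes before proposing a mechanism.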